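On agar containing barely enough iron chelator to suppress a lawn, bacteria can grow at a spot of transferrin even with their transferrin receptor deleted. Some iron probably escapes the protein and enters through another transporter. The receptor seems needless because growth doesn't reveal which route supplied it, a weakness of any test scored only by outcome.

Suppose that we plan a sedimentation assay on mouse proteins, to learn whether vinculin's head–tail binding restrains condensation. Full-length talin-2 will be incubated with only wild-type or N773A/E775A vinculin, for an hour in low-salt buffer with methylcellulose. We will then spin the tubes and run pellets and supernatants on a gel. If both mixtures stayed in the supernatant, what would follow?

Once again one mechanism is removed, and an unexamined second could preserve the result. The mutated contact corresponds to the receptor, and staying soluble to continued growth. Human vinculin has another head–tail contact that keeps it closed, and the mouse protein very likely does too. Empty pellets could thus lead us to dismiss a restraint that was never fully lifted.

The bacterial bypass can be suppressed with more chelator, but this one calls for further mutation. To condense closed talin-2, human vinculin needs N773A/E775A combined with K944Q/R945Q/K1061Q, in the full-length protein, since its talin-binding domain alone fails. Make the corresponding mouse head, tail and combined mutants, and test them at 1–6 µM. Pelleting of only the combined mutant with talin, confirmed as fusing droplets by microscopy, would show that both contacts restrain condensation.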